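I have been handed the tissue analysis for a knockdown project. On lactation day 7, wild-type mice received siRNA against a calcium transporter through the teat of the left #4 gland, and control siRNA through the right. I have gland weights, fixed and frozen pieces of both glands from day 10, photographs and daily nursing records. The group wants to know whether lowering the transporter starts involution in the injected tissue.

These data arise from a treatment delivered into one ductal tree. Each mouse teat serves its own gland, so the injected material reaches that gland's epithelium, and my sections record how it responded.

Do I need thoracic tissue as well? I would if I were explaining light pups from a whole-body mutant. Growth reflects all five pairs, and #3 can regress while #4 keeps normal involution markers. But this siRNA went into #4, and the question concerns the injected tissue. An untreated #3 cannot answer it. The two glands I have are the right samples, and I will run the ordinary paired analysis.

First, I will read the nursing records and look at the photographs. An abandoned gland involutes locally, so I need to know whether pups returned to both injected teats. I will flag any unsuckled gland and keep it in the dataset.

Second, I will confirm knockdown in the frozen pieces, after checking that the lymph nodes were removed. Normal markers would tell me little if the transporter had never fallen.

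Third, I will stain left and right sections together, with the labels coded. I want alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein from matching regions. The control injection accounts for the effects of cannulation and added fluid.

Fourth, I will average the fields within each gland and calculate left minus right for each measurement, including weight. Each dam contributes one difference to a paired test.

I will call it involution if the knockdown side has lost alveoli and shows more pSTAT3, more cell death and less pSTAT5. Persistent casein would not overturn that. If knockdown worked and the sides match, I will report that involution was not detected in the treated gland three days after injection, which answers what the group asked.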